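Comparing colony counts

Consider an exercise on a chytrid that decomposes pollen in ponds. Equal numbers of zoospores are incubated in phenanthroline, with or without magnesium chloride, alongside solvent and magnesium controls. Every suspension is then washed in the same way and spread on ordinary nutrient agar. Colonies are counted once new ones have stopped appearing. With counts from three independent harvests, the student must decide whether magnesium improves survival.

Compare the colony counts directly. Within each harvest, divide the chelator count by the solvent count, and the combined count by the magnesium count, then compare these survival fractions as pairs across harvests. An added recovery period is needed when survival is judged from growth with the chelator still present, since spores kept alive by a metal may remain arrested and pass for dead. Here the spores were washed and given time to grow on ordinary agar. The counts already reflect their ability to recover, so no further step is required.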